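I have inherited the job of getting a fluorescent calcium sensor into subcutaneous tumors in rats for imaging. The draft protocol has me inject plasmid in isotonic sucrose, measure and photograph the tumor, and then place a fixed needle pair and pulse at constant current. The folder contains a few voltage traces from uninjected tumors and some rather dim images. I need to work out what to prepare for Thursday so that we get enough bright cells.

The natural first move would be to inject more and give it longer to spread. But I am relying on sucrose to keep conductance down, since V = I/G, and volume will not necessarily buy me time. In mouse muscle, even a large injection loses its electrical advantage within five minutes or so, probably through ion entry and dispersal. My photography could consume the whole useful period.

I will therefore take the pictures and measurements first. Then I will record baseline conductance with my working settings, arm the pulser with room for twice the baseline voltage, inject around the positioned electrode tips and fire at once. I will note the elapsed seconds and divide baseline conductance by conductance during the pulse to approximate the relative field. Anything at or below one sends me looking for slowness, bad placement or a leak.

I cannot assume that tumors recover like muscle, and even the muscle evidence is slim. I will assign separate tumors to waits of zero, one and five minutes and check both conductance and fluorescence.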